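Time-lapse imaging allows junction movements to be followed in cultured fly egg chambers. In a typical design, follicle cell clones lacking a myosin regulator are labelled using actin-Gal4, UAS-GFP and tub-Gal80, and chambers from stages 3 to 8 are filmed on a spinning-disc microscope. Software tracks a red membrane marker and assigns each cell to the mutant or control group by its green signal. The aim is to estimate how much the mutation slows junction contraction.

Stage every movie first, and restrict the comparison to chambers younger than stage 6. Later, Gal80 may fail to restrain actin-Gal4, so the software pools green non-mutant cells with mutants and understates the slowing. This leakage remains unquantified; film FLP-free controls to gauge yours. Older chambers require a Gal4-independent label, such as absence of ubiquitin-driven nuclear GFP. Injured cells can lose that label while appearing healthy, so isolate chambers with needles, avoid pipetting live tissue, confirm twin spots, and search for false patches in similarly prepared ovaries incapable of making clones.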